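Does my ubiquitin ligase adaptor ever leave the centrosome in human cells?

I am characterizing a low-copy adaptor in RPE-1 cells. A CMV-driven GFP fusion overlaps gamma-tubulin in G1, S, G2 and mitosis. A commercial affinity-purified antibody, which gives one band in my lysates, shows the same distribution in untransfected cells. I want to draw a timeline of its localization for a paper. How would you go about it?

Tag the endogenous gene with mNeonGreen and draw the timeline from live movies. Use CRISPR-mediated insertion with no added promoter, confirm the junctions by genomic PCR, and check that proliferation and mitotic duration resemble those of unedited cells. A scarce adaptor may be hard to see. In that case, gain brightness with tandem mNeonGreen and resist going back to CMV.

Add red tubulin, keep illumination gentle, and follow cells from interphase through division. Record each cell's signal onset and loss relative to mitotic entry, anaphase and cytokinesis, then give means, standard deviations and cell numbers. The share of positive cells in an unsynchronized dish should roughly equal the share of the cycle occupied.

Your present results cannot vouch for each other. An overproduced adaptor may accumulate at stages when the native one does not. Separately, the antibody could detect a permanent centrosomal protein that runs at the same position on a gel. Evidence for that explanation is thin, so try staining after knockdown. Either fault would yield exactly the unbroken timeline you see.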